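## A cap-binding mutant can also lose Pol II

In 293T cells expressing the three subunits of at least one influenza A polymerase, PB2-F363A forms trimers normally but associates with over fivefold less serine-5-phosphorylated RNA polymerase II (Pol II) than wild type. It also moves about fourfold faster by nuclear fluorescence recovery after photobleaching (FRAP). PB2-F404A keeps normal assembly, Pol II association and mobility.

Both mutations reportedly block cap binding. Checking only assembly and then attributing mobility changes to cap binding would miss the Pol II defect.

Reduced Pol II association likely explains part of F363A's speed. However, depleting Pol II speeds wild type less than twofold, and broader disruption of PB2 contacts remains possible.

## F404A's normal mobility does not exclude a role for cap binding

Despite its reported defect, F404A keeps full cap-dependent reporter expression in at least one other strain background. This is indirect evidence of cap binding, and the discrepancy is unexplained. The idea that cap binding contributes little to mobility is unproven: F404A may simply retain enough binding in cells. Verify loss of cap binding and cap-dependent transcription in your own construct against wild type, using a direct binding assay and a minigenome reporter, before interpreting normal mobility.

In that other background, E361A keeps about 40% of reporter expression, while H357A/E361A gives none but still assembles and replicates RNA. Normal Pol II association and mobility are unproven for both.

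## A workable FRAP setup

Compare wild-type and mutant trimers carrying PB1-GFP 24 h after transfection, with PB1-GFP plus PA as the fast reference. Bleach 1.4 µm² and collect five pre-bleach and 70 post-bleach images at 0.39 s intervals. Analyse normalised recovery in about 30 cells per condition from three transfections. Expect apparent diffusion coefficients near 0.9 µm²/s for the dimer, 0.5 for F363A and 0.1 for wild type or F404A. This readout cannot distinguish a fast trimer from a dimer lacking PB2.

The mutant mobilities above apply without nucleoprotein or viral RNA. In infected cells, other cell types or other strains, allow for the same Pol II problem.

## Blot for Pol II before interpreting mobility

By default, do not assume a mutation affects only cap binding. Purify wild-type and mutant complexes through affinity-tagged PB1 at 42 h, alongside a mock control, and blot for PB2 and serine-5-phosphorylated Pol II.

If either is reduced, do not assign a mobility change to cap binding, and try an independent mutant. If both are normal, keep the mutant, provided you have verified its loss of cap binding and cap-dependent transcription.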